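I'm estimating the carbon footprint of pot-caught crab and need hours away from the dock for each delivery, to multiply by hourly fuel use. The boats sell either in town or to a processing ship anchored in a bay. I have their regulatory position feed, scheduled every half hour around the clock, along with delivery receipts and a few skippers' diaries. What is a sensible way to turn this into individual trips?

Best answer: Treat the processing ship as a port, and expect some deliveries to be missing from the feed. Units go quiet even when reporting is required. A simple inside-or-outside rule then fuses trips and charges moored hours at seagoing fuel rates. A warning flag won't recover those hours.

Count gaps near both delivery sites and discard impossible positions. If the gaps matter, size a zone for each site to exclude potting and passing boats. Then work out how much of each silence is left after steaming in and out: gap − (d1 + d2)/v, where d1 and d2 are the bracketing distances from the site and v is cruising speed. Declare a call when an approaching boat reappears departing with time left to unload. Tune each site separately using the diaries, and look for a receipt matching the boat, date and area at a reachable site.

Set arrival and departure by travel time to the berth: distance over speed for small zones, or average uninterrupted transit by site and direction for large ones. Drop scraps of about four records or fewer.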